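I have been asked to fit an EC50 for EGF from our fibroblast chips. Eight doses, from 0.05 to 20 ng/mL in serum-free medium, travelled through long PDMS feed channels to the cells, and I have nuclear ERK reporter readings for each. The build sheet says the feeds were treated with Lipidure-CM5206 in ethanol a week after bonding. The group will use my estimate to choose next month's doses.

The word that stops me is "ethanol". PDMS coated from that solvent can take up protein much as bare PDMS does. If the feeds removed EGF, fitting against syringe concentrations will overestimate the EC50.

I want replacement chips coated from a mixture that swells PDMS, which probably traps the polymer in the wall. In the hood, I will dissolve 71 mg of Lipidure in 1 mL of absolute ethanol plus 9 mL of chloroform, giving 0.5 wt%. Using glass and PTFE, I will briefly fill and empty the bonded feeds, avoiding the cell attachment areas. A spare goes first, to check for warping. Because leftover chloroform harms cells, I will dry the chips until their dimensions recover and their mass is steady, then sterilise and rinse with buffer.

The support for this recipe is narrow and concerns albumin, so I need outlet EGF measurements from both old and new chips, especially at low doses. If the old ones lose appreciable EGF, we repeat the series before I report an EC50.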